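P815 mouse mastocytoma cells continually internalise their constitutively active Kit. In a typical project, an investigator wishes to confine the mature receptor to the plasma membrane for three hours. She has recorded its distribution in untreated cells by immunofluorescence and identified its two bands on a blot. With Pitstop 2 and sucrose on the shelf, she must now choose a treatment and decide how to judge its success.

Either reagent alone is likely to cost her receptor. Both inhibit clathrin-mediated entry, after which Kit seems to be rerouted through membrane rafts and degraded, with visible loss by three hours. The raft pathway must be shut at the same time.

She should give 50 µM Pitstop 2 together with 1 µg/mL freshly prepared filipin, protected from light, for three hours at 37 °C. Sucrose at 0.45 M can stand in for Pitstop 2, at the price of osmotic stress. Parallel cultures receive vehicle or each agent separately.

Half of each culture is fixed and stained for Kit, and half is blotted. The decisive measurement is the upper, mature band at about 160 kDa, divided by a cytosolic control such as p85. This ratio should drop under clathrin blockade alone and stay close to vehicle when filipin is included. Success means a preserved ratio together with membrane staining.

Support for the rescue is limited, and reports from different groups conflict. Her own four-way comparison should therefore decide whether she adopts it.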